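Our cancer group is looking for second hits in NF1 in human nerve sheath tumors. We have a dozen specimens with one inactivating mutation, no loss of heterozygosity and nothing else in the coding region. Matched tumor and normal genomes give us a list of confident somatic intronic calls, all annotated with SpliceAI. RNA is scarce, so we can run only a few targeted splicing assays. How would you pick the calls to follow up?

I would divide the RNA among three independently ranked groups, because SpliceAI can give a real branchpoint defect little or no score. Adjusting its threshold won't find every one.

The first group comes from putting every call through BPHunter, with measured and predicted sites included. Take substitutions and deletions that affect a branchpoint or its two upstream neighbors and reach 3 on the ten-point scale. Start with those removing the motif or altering the branchpoint or −2, above all when the intron has no alternative site.

The second contains calls that form an acceptor dinucleotide between the branchpoint and the authentic acceptor. Include weak sites.

The third contains your usual SpliceAI hits, which cover pseudoexons and other mechanisms. Don't let those scores displace the first two groups.

Look for both exon skipping and intron retention, which may involve the entire intron. Plenty of candidates will show neither. These criteria were developed for inherited variants, so their yield in tumors is uncertain. Verify that they recover published examples, and establish that any hit affects the remaining allele.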